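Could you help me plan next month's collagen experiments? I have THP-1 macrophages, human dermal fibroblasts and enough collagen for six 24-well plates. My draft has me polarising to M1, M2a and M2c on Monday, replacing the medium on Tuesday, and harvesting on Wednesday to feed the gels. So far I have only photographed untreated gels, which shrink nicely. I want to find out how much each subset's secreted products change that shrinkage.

M1 THP-1 cells release TNF-α, IL-1β and IL-18 mainly during their first day of stimulation. Tuesday's replacement would throw those away and could leave your groups indistinguishable. This rests on limited evidence, so bank spun medium from both days at −80°C, across three or more independent preparations.

Measure those cytokines alongside IL-8, MCP-1, TGF-β, IL-12 and the cytokines you added. Unless Wednesday's samples retain the subset differences, build a synthetic version of each Tuesday medium from recombinant proteins at the average measured levels. Omit the polarising reagents, because LPS/IFN-γ changes shrinkage by itself.

Test each synthetic medium with and without its reagents, alongside Tuesday's medium, reagents only and plain medium. Age the reagents for a day without cells first. Hold serum constant within comparisons, trying 10% but prioritising 2.5%. Calculate the percentage of starting area lost at 24, 48 and 72 hours.

Above all, confirm that putting the reagents back recovers the effect of Tuesday's medium. Only then compare the reagent-free versions, which estimate what your chosen proteins contribute.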